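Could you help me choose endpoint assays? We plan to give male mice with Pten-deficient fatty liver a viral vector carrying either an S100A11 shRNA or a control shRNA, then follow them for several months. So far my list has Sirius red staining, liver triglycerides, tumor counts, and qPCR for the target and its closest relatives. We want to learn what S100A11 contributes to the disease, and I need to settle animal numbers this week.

The most useful addition is a western blot for S100A10 in the treated livers. In mice like yours, S100A11 shRNA removes part of this related protein within a month, and it remains low at five months. Its mRNA is spared, so your qPCR panel would miss the loss. So would a three-day hepatocyte pilot.

This bears directly on your endpoints. Silencing S100A10 lessens diet-induced fibrosis and increases tumor number in fatty liver. Losing it could therefore flatter your Sirius red result and conceal a drop in tumor count, though S100A11 loss might simply ease fibrosis and leave counts alone.

Budget seven or eight livers per group at one month, and the same at the end, because knockdown can weaken to about half by ten weeks. At both times, measure S100A11 and S100A10 as protein and as mRNA. Load 10 µg of protein per lane on a 15% gel, and use antibodies that tell the two apart.

If S100A10 holds, compare your groups as planned. If it drops, try a second S100A11 shRNA, since the cause may be either an off-target action or a delayed response to losing S100A11. Adopt the new shRNA if it silences equally well and spares S100A10.

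Should the drop persist, add one group with S100A10 knockdown alone and another with S100A10 restored during S100A11 knockdown. The first shows what the loss does, and the second shows which outcomes belong to S100A11. Measure triglycerides in both, because labs disagree on whether lowering S100A10 improves or worsens steatosis, and you need the direction in your mice.

Record tumor volume as well. Expect it to roughly halve with no clear change in number, a benefit that counting would overlook.

Order enough mice for the early harvest, and describe outcomes as effects of the treatment until S100A10 is shown to be intact or restored.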